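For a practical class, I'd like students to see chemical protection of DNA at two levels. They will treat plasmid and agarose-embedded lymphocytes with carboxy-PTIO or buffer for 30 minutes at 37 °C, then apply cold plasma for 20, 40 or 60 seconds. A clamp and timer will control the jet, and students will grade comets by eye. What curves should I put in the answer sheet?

Uneven dosing by beginners would be the obvious fear, but the clamp and timer deal with it.

The uncertain part is expecting one reagent to do the same job in a solution and in a cell. A cell can respond to a chemical by suffering the same kind of damage you hoped to prevent, something an isolated molecule gives no warning of. Your class could see protection on the gel and none in the comets, and learn, without justification, that nitric oxide matters only to naked DNA.

Expect the plasmid to be protected, possibly almost completely, and damage in buffer-treated cells to rise with exposure. The scavenger-treated lymphocytes, however, may sit near 60% at every time, because carboxy-PTIO can cause that much damage by itself. Outcomes vary among cell types and laboratories, so rehearse before writing the answers.

Incubate unexposed, embedded lymphocytes with scavenger exactly as the class will, beside buffer, any solvent and a positive control. If the scavenger lifts the baseline, seek a milder condition that still protects plasmid, or screen pyruvate instead. Then give every group zero-second slides with and without scavenger, so they can see where each curve starts.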